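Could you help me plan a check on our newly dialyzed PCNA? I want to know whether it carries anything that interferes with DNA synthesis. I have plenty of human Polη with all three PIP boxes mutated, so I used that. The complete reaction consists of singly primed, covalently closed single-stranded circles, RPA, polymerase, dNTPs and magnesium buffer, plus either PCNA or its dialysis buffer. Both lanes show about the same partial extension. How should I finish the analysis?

Treat equal extension as the expected result. PCNA does inhibit this mutant when RFC and ATP load it onto primed DNA, apparently because the loaded ring obstructs the primer end. Your mixture contains no RFC, and a closed circle has no free end for the ring to slide over. The clamp stays in solution, so an ordinary comparison with buffer answers your question.

1. Repeat the paired reactions at a time when extension is still increasing, keeping added volumes and salt equal.
2. Measure the fraction of primers extended beyond one fixed length.
3. Divide the PCNA value by the buffer value, and compare its distance from one with the scatter among buffer replicates.
4. Incubate the substrate with the PCNA stock without polymerase, and look for primer degradation or extension.

If the ratio stays near one and the primer is unchanged, you have no evidence of interfering material at this dose. A reproducible drop would justify checking for carryover or nuclease. Whether the PCNA can be loaded requires a separate assay.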